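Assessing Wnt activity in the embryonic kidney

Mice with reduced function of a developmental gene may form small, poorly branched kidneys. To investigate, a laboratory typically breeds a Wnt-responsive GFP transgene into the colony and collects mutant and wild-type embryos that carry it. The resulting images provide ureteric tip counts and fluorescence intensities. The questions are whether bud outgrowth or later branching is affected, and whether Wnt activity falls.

Sharing a transgene does not guarantee that its effects cancel. The insertion or its linked background may worsen mutant kidneys while sparing normal ones, making a branching defect resemble failed outgrowth. The frequency of such interactions is unknown, so test directly.

Collect stage-matched mutant and wild-type littermates both with and without GFP. Score outgrowth and branching by cytokeratin staining. Take the diagnosis from transgene-free embryos, and assess their signaling through endogenous Axin2 expression. Rely on GFP only if it leaves mutant severity unchanged where further deterioration was possible.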